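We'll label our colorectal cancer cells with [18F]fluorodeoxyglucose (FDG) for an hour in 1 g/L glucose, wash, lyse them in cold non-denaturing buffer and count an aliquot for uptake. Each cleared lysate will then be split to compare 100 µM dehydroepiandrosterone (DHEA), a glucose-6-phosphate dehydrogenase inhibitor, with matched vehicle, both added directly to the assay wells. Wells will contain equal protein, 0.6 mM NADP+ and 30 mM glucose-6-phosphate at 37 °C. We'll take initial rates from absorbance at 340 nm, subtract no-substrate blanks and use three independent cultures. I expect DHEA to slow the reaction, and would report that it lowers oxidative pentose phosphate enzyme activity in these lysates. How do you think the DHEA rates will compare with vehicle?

The FDG comes first in your sequence, and its trapped phosphate will carry into the lysate, so it could in principle compete with your substrate. At tracer doses, though, it should be nanomolar or less in the wells, against 30 mM glucose-6-phosphate. That is a gap of a millionfold or more, and both halves of each lysate inherit the same amount.

The substrate levels deserve a closer look. Glucose-6-phosphate is several hundred times its Km for the dehydrogenase, and NADP+ is also well above saturation, which could overwhelm a competitive inhibitor. DHEA, however, inhibits the mammalian enzyme uncompetitively, binding once the substrates are on it, so saturation favours its action. With an inhibition constant of roughly 10 to 20 µM, 100 µM would leave about 10 to 20% of the activity. Some steroid may bind lysate protein or fail to stay dissolved, but even 30 µM free should inhibit by more than half. Because you add it directly to the wells, it cannot be lost during washing or diluted at lysis.

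Other sources of NADPH could soften the difference. Your blanks remove signal from endogenous substrates. 6-Phosphogluconate dehydrogenase can add a second NADPH, but it depends on the product of the inhibited step, so its contribution should fall too. Hexose-6-phosphate dehydrogenase released from the endoplasmic reticulum could leave some resistant activity, but even if it supplied a quarter of the vehicle signal, the decrease would remain obvious.

Nor should anything run out during an initial rate. An absorbance rise of 0.3 over a 1 cm path uses about 50 µM NADP+, under a tenth of your supply, and a negligible share of the sugar phosphate. DHEA itself absorbs essentially nothing at 340 nm, and the matched vehicle covers solvent effects.

I expect the DHEA rates to be clearly below vehicle in all three cultures, probably by half or more, with some activity remaining. That result would support your statement that DHEA lowers oxidative pentose phosphate enzyme activity in these lysates, so go ahead with the assay as designed.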